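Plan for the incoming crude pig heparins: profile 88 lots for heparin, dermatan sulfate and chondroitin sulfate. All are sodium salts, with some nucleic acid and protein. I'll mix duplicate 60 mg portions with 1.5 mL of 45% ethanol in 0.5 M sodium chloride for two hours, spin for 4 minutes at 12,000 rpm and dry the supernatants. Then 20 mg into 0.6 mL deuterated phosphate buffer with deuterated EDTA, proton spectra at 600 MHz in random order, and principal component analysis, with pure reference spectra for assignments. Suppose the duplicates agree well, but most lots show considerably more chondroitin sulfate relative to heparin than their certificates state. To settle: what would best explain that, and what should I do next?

Let's follow what actually reaches the NMR tube. We analyse only the supernatant, so its composition must match the powder's. A brief spin cannot sediment dissolved polysaccharides, but it will remove anything that never dissolved.

That matters because salt and roughly 45% ethanol are conditions used to fractionate these polymers. Heparin generally precipitates at the lowest ethanol concentration, dermatan sulfate next, and chondroitin sulfate last. We should therefore expect much of the heparin to remain in the pellet while chondroitin sulfate is preferentially extracted. If half the heparin stays behind and the chondroitin dissolves, we double their ratio, and a larger loss is plausible. Duplicates would agree because they undergo the same fractionation.

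The certificates could be wrong or based on a different assay, but a shift in one direction across most lots fits our extraction better.

So the likeliest explanation is that our preparation enriches chondroitin sulfate, and we should not challenge the lots or interpret the principal components yet. For a few lots, let's compare supernatant, redissolved pellet and whole powder dissolved directly in the deuterated buffer, alongside a known mixture. We expect heparin-rich pellets and whole-powder ratios nearer the certificates. Then we profile all 88 without ethanol, clarifying only after aqueous dissolution.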